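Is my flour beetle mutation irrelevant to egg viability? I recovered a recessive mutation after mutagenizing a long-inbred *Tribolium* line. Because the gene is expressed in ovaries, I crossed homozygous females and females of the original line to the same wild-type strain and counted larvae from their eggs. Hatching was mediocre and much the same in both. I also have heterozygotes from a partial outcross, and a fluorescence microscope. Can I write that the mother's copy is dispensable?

Not yet. Two kinds of mother can lose equal numbers of eggs for different reasons. Your inbred line might produce eggs that never begin dividing, while the mutant's embryos begin and then falter.

Repeat the counts with mutants, their heterozygous sisters and the original line, using 300 to 400 eggs each. Keep both controls, since sisters alone can hide recessive background defects and overstate the mutation's effect. If the sisters hatch much better than the original line, you need to look inside the eggs.

Fix short collections at two early cleavage ages, stain with DAPI, and estimate cycle as 1 + log2(nuclei) while divisions remain synchronous. Aim for at least 150 eggs per cross. Compare all three genotypes by ordinal logistic regression, accounting for age and applying Holm's correction. Find where the original line stalls, drop that class from every group, and refit. Report both versions and the proportions dropped. Matching controls with a mutant that lags both support a maternal effect. Failure at a shared stage requires further outcrossing or rescue.

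This advice rests on limited *Drosophila* evidence, so establish the timing and arrest stage in your own beetles.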